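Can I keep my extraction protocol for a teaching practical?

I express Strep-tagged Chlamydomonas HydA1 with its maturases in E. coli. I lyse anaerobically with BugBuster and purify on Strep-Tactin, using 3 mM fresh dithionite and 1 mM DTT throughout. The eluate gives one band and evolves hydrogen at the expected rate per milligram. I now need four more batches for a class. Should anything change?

Protein recovery and activity are separate properties of a hydrogenase preparation, and you have checked both. They can diverge badly when a multisubunit complex is extracted with detergent, which is why sonication with DTT and FMN is the default for flavin-containing complexes.

Your enzyme is HydA1, a single subunit that stays highly active after BugBuster, as your rate confirms. Make the four batches as usual. Keep everything anaerobic, prepare the dithionite fresh because HydA1 reportedly fades faster without it, and check each batch's specific activity before class.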